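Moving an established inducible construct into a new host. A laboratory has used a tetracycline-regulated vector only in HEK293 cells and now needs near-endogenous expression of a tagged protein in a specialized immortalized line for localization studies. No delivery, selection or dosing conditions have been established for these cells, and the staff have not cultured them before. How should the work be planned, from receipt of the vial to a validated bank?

Establish the host first, then derive delivery, selection and dosing afresh, since HEK293 conditions rarely transfer. Allow two to three months.

- On receipt, obtain the culture protocol and immortalization history, including resistance markers that could clash with the vector's. Thaw in quarantine, test for mycoplasma, authenticate, and freeze parental stocks.
- Confirm that the vector supplies its own regulator, because T-REx and Tet-On 293 hosts provide it separately.
- Lines immortalized with Tet-Off may retain its activator, tTA, which drives Tet-On promoters without doxycycline. If the history suggests this, test parental cells with a Tet-responsive reporter lacking rtTA. Strong signal that doxycycline suppresses calls for another switch, such as cumate, or a tTA-free host.
- Run a 7 to 14 day kill curve, typically 0.25 to 5 µg/mL puromycin or 100 to 1,000 µg/mL G418.
- Test delivery with GFP. Lentivirus at under 30% transduction favors single copies, while piggyBac suits large inserts in transfectable cells. Select beside untransduced controls in tetracycline-free serum.
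- Titrate doxycycline from 0 to 1,000 ng/mL for 24 to 48 hours, blotting with an antibody that detects both tagged and native protein. Check by imaging too, since low doses can give a few bright cells among many negatives. Sort or clone if expression is uneven.
- Verify localization against endogenous staining or a tag at the opposite terminus.

Finally, freeze about ten master vials and a working bank, then thaw one to confirm identity, mycoplasma status, induction and localization.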